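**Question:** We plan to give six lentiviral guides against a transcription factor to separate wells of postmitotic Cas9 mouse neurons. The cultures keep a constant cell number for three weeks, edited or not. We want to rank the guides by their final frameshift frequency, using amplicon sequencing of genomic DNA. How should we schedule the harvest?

**Best answer:** Judging a perturbation at one endpoint is risky whenever turnover or recovery can erase its effect. A transcript held back by a protein synthesis inhibitor, for example, can catch up and look unaffected, probably through stress signalling and lost feedback.

Likewise, sorted pools of dividing knockout cells can show an RNA response on days 3–5 and none by day 7, even for non-essential genes. Reports are mixed, so anyone profiling such pools should check day 4 (day 2 for essential genes) before believing a late null.

But fading requires a signal that can be undone. Your frameshifts are permanent, and your cells neither divide nor drop out. Take the usual single late harvest, around day 14, sequence alongside a non-targeting control, and rank the guides.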